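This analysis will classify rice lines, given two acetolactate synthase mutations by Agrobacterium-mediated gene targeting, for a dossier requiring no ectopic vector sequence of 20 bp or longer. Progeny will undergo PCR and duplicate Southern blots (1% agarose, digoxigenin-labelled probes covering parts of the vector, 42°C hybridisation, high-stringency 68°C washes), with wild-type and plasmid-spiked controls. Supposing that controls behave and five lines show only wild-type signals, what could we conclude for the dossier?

Southern blotting and PCR became standard for characterising conventional transgenic plants, in which the insert is kilobases long and of largely predictable structure. Blotting relies on a long stretch of sequence matching the probe, and PCR relies on two known primer sites remaining together. The dossier concerns fragments as short as 20 bp, from anywhere in the vector, which need have neither property.

A 20 bp match would melt during a high-stringency wash at 68°C. Even matches of several tens of bases would give little or no signal at single copy in rice DNA, and the practical limit is probably of the order of 100 bp or more. Regions outside the probes are invisible at any length. A 20 bp insert can hold only about one primer, so vector-specific PCR would miss it too. Plasmid-spiked controls demonstrate sensitivity to a long, intact target, and duplicate blots share the same blind spot.

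Such fragments are also a realistic possibility. Agrobacterium transformation can leave truncated T-DNA, backbone pieces and short remnants at repaired breaks, sometimes unlinked to the main event. Segregation removes some, but progeny selected by these assays have not been screened for the smallest. How many of the five carry one cannot be inferred.

The supportable conclusion is that no large vector insert was detected in the probed or amplified regions. The five lines remain candidates, but have not been shown to meet the 20 bp requirement. That calls for whole-genome sequencing at roughly 30-fold coverage or more, with raw reads searched for every 20-base sequence in the entire vector, alongside the untransformed parent. Hits should be confirmed by junction PCR and sequencing. Because the vector's acetolactate synthase sequence also occurs naturally in rice, ectopic copies of that region must be sought through novel junctions and read depth.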